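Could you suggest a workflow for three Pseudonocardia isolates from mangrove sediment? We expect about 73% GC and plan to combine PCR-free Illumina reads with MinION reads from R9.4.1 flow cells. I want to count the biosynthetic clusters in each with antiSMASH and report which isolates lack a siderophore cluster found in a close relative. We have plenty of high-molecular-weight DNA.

The standard route is Unicycler or hybrid SPAdes followed by antiSMASH, and for your isolates it can undercount. Both assemblers start from short reads and use long reads mainly to resolve the resulting graph. In Pseudonocardia with older nanopore data, the hybrid can lose entire clusters and come out over a tenth short, despite deep PCR-free sequencing. Not every lab sees such losses, so check each isolate as follows.

1. Build a separate assembly from the nanopore reads only. This matters most. Aim for about 70×, remove reads shorter than 500 bases or below mean quality 9, and assemble with Canu.

2. Polish with Pilon and your Illumina reads, which R9.4.1 data need. Regions without uniquely mapped short reads stay uncorrected, so frameshifts in recovered clusters may be sequencing errors.

3. Make the hybrid too, and run antiSMASH on both. A long-read assembly can itself miss a cluster call or a small plasmid.

4. Align the two assemblies, setting aside contaminants and duplicated contig ends. Pair up clusters by DNA sequence, as leftover base errors can spoil protein matches.

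5. Inspect the regions missing from the hybrid. If long reads cover them without a break, count clusters from the Canu assembly, adding any hybrid-only sequence that reads support. If there are no such regions, work from the hybrid.

6. Wherever the siderophore cluster appears in neither assembly, map that isolate's raw long reads to the relative's genome. Reads along the whole cluster indicate that it is there. Well-covered flanks with no cluster-specific coverage support absence, especially if single reads join the flanks.

Score any intact cluster as present. For unsettled cases, put "not detected in this assembly" and give the method. Report that an isolate lacks the cluster only when both assemblies and its raw reads say so.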